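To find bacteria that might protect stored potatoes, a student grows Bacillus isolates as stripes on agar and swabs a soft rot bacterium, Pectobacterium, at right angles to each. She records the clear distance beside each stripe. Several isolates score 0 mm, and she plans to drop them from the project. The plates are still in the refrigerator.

**Do the zeros establish inactivity?**

No. An indicator can grow beside a producer yet be inhibited farther away, where her measurement never reached.

**What should she measure instead?**

She should compare entire streaks with matching Bacillus-free controls, locate every bare or thinned stretch, and subtract its start distance from its end distance. Bare and thinned lengths get separate totals. Only streaks matching the control throughout count as negative.

**Why must inoculation be even?**

Dwindling inoculum mimics distant inhibition. She should swab a 0.5 McFarland suspension and confirm that controls grow uniformly.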